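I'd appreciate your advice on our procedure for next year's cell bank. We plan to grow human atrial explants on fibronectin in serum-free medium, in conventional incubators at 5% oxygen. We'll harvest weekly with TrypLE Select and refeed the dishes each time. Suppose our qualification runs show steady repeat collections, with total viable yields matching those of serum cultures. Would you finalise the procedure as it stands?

Your totals would come from successive waves of cells leaving the explants, attaching and being lifted each week. In serum-free isolator culture, atrial yields collapse after the first collection even though cells can still emerge, and recoating with fibronectin gives a robust second harvest.

You would be using conventional incubators, however, with repeat yields holding up and totals equal to serum cultures. There would be no shortfall to correct, and sharing the enzyme, medium and oxygen level doesn't predict one. Finalise the procedure as written: harvest weekly, count and simply refeed.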